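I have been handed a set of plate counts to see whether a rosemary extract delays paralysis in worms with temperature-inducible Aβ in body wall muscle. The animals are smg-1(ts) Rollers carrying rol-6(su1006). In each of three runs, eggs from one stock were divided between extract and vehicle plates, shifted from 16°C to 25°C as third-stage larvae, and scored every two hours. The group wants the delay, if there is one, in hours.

The rol-6 marker makes me pause. In this assay, Rollers paralyze later than worms carrying the same construct with an intestinal GFP marker, so a Roller strain can look protected beside a GFP control. That problem requires the groups to differ in marker. Do mine?

They do not. The eggs came from one stock, so both arms share the marker, the integrated array and the smg-1 background. Any delay associated with rolling is already part of the vehicle baseline. The usual comparison is right, and I need no extra strain or adjustment.

I will plot the fraction not paralyzed against hours since upshift for each arm and read off T50, the time to 50% paralysis. Within each run I will calculate T50(extract) minus T50(vehicle), then report the three differences with their mean and spread. Consistently positive values will mean that the extract delays paralysis in this strain. If I see that, I will suggest the usual immunoblot about 24 hours after upshift, to learn whether treated worms simply contain less Aβ.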